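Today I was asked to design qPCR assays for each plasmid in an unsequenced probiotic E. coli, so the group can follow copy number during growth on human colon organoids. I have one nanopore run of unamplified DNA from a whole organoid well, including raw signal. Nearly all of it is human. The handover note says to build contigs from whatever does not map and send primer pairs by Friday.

My primers will only be as good as the contigs. Unmapped reads include human repeats, which can assemble into convincing circles, so I could end up ordering an assay for human DNA.

I need a bacterial marker on the reads themselves. Dam adenine methylation fits, since human cells lack it and calling it needs no strain reference.

I'll basecall with a 6-methyladenine model, retaining MM and ML tags, and separate the human alignments. At each read's Dam sites, I'll treat probabilities over 0.8 as methylated and under 0.2 as unmethylated. Provisionally, I'll keep unmapped reads with three or more such calls, at least half methylated. Those values aren't validated, so I'll plot the scores and adjust until hardly any human reads pass. Then I'll assemble.

Before designing anything, I want a simple graph, the dam gene, and methylated plasmids that don't match human repeats. I'll also search the rejects for small or site-poor plasmids and confirm candidates by PCR, since each missed plasmid means a missing assay.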